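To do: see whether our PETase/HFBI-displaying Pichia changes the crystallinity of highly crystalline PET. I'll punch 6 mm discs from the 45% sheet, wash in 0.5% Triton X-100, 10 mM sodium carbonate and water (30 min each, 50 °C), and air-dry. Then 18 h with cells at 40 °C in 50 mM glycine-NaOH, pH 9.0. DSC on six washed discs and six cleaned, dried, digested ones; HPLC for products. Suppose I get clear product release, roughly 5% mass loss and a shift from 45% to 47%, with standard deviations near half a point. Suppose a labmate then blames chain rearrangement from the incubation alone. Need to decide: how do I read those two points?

PET crystallises at a useful rate only when its amorphous chains can move, above a glass transition of roughly 75 °C when dry, or 60 to 65 °C when wet. PETase preferentially removes amorphous material, so the crystalline fraction can rise without any new crystals forming.

Could incubation alone add two points? At 40 °C the discs are some 20 °C below even the wet transition, and the existing crystals restrain the chains further, so crystallisation over 18 h should be negligible. Both sets will also have spent 90 minutes in warmer washes. My labmate's explanation isn't plausible at this temperature.

The mass balance fits digestion. Of 100 parts PET, 45 are crystalline, and removing 5 amorphous parts leaves 45/95, or 47.4%. With six discs per group, the standard error of the difference is about 0.3 points, so the shift is well clear of noise.

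Together with the HPLC products, I'll read the two points as a small, real enrichment in crystallinity from preferential digestion of amorphous PET.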